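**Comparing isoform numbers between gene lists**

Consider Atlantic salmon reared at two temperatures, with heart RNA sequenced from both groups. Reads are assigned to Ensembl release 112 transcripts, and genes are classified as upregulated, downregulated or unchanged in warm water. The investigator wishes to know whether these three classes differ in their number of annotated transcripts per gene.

First tabulate transcripts per gene throughout the unfiltered annotation and examine where the values end. In this release they stop at ten, which suggests a technical limit, though the cause is unverified. Taking ten as exact would tend to flatten differences between classes. Label that bin "ten or more" and state the proportion of each class within it. Omit those genes from all three classes, including the unchanged one, when computing means. Such means apply only below the ceiling and should not be presented as corrected estimates.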